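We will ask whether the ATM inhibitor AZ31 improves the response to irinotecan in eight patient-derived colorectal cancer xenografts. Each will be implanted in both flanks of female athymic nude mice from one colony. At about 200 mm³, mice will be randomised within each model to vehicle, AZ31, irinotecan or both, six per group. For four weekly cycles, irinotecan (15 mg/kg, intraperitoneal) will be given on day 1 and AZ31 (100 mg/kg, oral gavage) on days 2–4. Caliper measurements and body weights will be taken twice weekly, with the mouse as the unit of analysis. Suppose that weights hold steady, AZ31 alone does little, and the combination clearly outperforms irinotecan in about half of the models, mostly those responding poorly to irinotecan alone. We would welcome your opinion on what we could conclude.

I first wondered whether unequal drug exposure could explain your pattern. It would have to differ substantially and consistently between tumour models, which is unlikely with one colony, matched starting sizes and steady weights. Irinotecan might alter AZ31 handling, but should do so similarly across models. Conversely, AZ31 arrives a day after irinotecan, when most of that drug and its active metabolite have left mouse plasma, leaving little scope to boost exposure.

Repeated gavage and its vehicle could slow growth through stress or reduced feeding, but stable weights and little effect from AZ31 alone argue against that.

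The concentration of benefit in poor responders needs more care. Where irinotecan already nearly stops growth, calipers have little room to show improvement, so those models may also be sensitised without your seeing it.

You could reasonably conclude that AZ31 improves irinotecan's antitumour effect in a subset of these colorectal xenografts, on a schedule tolerated as judged by weight. With little single-agent activity, that supports chemosensitisation, consistent with ATM inhibition impairing the response to irinotecan-induced DNA damage. Preferential benefit in resistant tumours is a worthwhile hypothesis, although eight models cannot establish resistance as a predictor. Tumour phospho-KAP1 or phospho-CHK2 would test target engagement.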